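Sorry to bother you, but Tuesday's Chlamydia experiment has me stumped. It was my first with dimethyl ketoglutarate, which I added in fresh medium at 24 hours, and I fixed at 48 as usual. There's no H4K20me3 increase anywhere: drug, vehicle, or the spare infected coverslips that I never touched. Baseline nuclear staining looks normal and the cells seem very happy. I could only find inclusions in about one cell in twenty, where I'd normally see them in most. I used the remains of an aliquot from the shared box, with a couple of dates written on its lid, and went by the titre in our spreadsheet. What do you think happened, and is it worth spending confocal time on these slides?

My best bet is that the aliquot had lost infectivity. The dates on the lid suggest it had been thawed before, and Chlamydia tolerates that poorly, so the spreadsheet titre would no longer apply. With only 5% of cells infected, any infection-dependent rise in H4K20me3 would disappear into the average. The untouched coverslips also failed, which argues against the drug or medium change, and normal baseline staining suggests the antibody is fine.

I wouldn't book a full confocal session. Spend ten minutes on a widefield comparing inclusion-bearing cells with their neighbours on the untouched coverslips. Brighter nuclei in some of those cells would be reassuring, but this run is unlikely to give a fair test of the drug. Keep the slides cold and dark anyway.

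Next, titre a never-thawed aliquot using a tenfold dilution series, counting inclusions at 24 to 30 hours. If it matches the spreadsheet, the old tube was the likely culprit. If it's also low, check for a change in your infection procedure, such as a missed spin or antibiotics in the medium. If neither applies, the batch may have deteriorated or been mislabelled, so try another or grow a new stock.

Then repeat at your usual MOI, including uninfected wells with and without dimethyl ketoglutarate, since it could alter histone methylation by itself. Make single-use aliquots in SPG at −80°C, and check for inclusions by phase contrast at 24 hours before adding the drug, so a poor infection only costs you a day. Fresh medium at that point can itself partly blunt the H4K20me3 rise, so try adding drug and vehicle to the existing medium, and keep the untouched coverslips to check that the vehicle wells retain the full increase.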